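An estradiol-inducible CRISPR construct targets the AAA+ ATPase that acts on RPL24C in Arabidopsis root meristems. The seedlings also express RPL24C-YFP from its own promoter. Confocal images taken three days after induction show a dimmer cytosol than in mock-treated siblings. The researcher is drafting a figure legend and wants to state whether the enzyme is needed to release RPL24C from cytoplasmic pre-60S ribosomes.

Every cytosolic pixel adds light from free protein to light from particle-bound protein. Hence, change in bound signal = change in total signal − change in free signal. Imaging supplies only the total.

Arabidopsis RPL24C-YFP begins roughly as bright in the cytosol as in the nucleolus, so the unknown free term may be large. Its total actually declines when release fails, for unknown reasons. Requiring the increase familiar from yeast and human cells would wrongly dismiss this enzyme.

To minimize that masking, choose a protein with almost no cytosolic signal to lose, whose departure requires RPL24C removal. Nucleolar YFP-NOG1-1 fits, assuming plants follow the yeast order. Image it on day three with matched settings and calculate:

Gain = (mean cytosol − background) in induced roots − (mean cytosol − background) in controls.

Evidence is too slight for a standard threshold, so judge the gain against scatter among control roots. Other defects could also produce it. Before writing the legend, confirm that RPL24C, NOG1-1 and BUD20 are enriched in cytosolic 60S fractions by mass spectrometry normalized to total signal.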